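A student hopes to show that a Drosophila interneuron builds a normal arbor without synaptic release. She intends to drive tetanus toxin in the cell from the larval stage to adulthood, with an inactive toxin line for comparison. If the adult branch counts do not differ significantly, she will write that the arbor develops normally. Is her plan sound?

**1. How do her counts arise, and what does their difference measure?**

Each count reflects the neuron's normal branching, any change associated with the line it carries, and variation among flies. Subtracting the group means removes the normal level and leaves the active line's change minus the inactive line's change, plus sampling error. A value near zero could therefore mean that neither line changed or that both changed alike. Her claim requires knowing which.

**2. Is there any reason to wonder about an inactive protein?**

There is a modest one. In the adult serotonergic CSD neuron, an inactive tetanus toxin expressed for most of development can alter branching a little while the arbor still looks broadly normal. This is only a passing observation. It might reflect residual activity, genetic background or chance. She should neither assume that her own control shifts nor adjust her numbers for it, but a glance at healthy-looking arbors will not settle the matter.

**3. What should she do instead?**

She should first define the smallest branching change that would contradict her claim. Next, she should raise three genotypes side by side with one driver and reporter: active toxin, inactive toxin and no toxin. Without knowing the genotypes, she should count branch points in singly labeled cells, recording dendrites and terminals separately so that gains in one cannot mask losses in the other. She should then calculate a confidence interval for each of the three pairwise differences.

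If the inactive line departs from the no-toxin flies, she should check reporter brightness, backcross the stock and try an unrelated transgene before blaming toxin activity. If that comparison is inconclusive, she should keep both controls in later work.

Her original plan cannot support her claim. She should add the third genotype and call branching normal only if the intervals for active toxin versus no toxin exclude every meaningful change.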